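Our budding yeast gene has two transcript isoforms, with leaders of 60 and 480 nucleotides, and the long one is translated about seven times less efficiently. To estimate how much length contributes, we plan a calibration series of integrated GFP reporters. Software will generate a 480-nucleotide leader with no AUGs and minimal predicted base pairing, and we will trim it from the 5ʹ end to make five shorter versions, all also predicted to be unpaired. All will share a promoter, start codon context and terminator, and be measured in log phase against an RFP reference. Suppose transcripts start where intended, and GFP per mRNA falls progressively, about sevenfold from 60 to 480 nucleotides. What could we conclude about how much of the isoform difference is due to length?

Picture a small ribosomal subunit loading at the cap of your longest reporter. It must travel 480 nucleotides to reach the GFP start codon, and your measurement tells you only how much fluorescent protein results per message.

Several explanations for a shortfall can be set aside. Transcripts start where intended, so the leaders really have their designed lengths. Dividing by mRNA largely accounts for differences in transcription and decay. The start context is shared, and GFP maturation should be similar in log-phase cultures. Folding predictions are imperfect, but strong hairpins are unlikely, and changing the cap-proximal sequence would more probably produce scatter than a steady decline.

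Now consider the journey itself. Removing AUGs does not remove every place to start. Yeast ribosomes sometimes initiate at codons such as UUG, ACG, AUA and AUU, and most that do will never make GFP. Software that avoids pairing also tends to favour adenines, which provide a good initiation context in yeast. The design may therefore have created many weak exits along the route.

Could weak exits add up to sevenfold? If the extra 420 nucleotides held forty such codons, each diverting five percent of passing subunits, about thirteen percent would get through. Those figures are illustrative, and on the generous side, but even two percent each would cost more than twofold. Trimming removes these sites along with the nucleotides, so you would see a progressive curve whether or not distance itself mattered.

The natural leader has its own start sites, structure and bound proteins. It could reach the same sevenfold penalty for quite different reasons.

I would conclude that adding this particular sequence reduces output, while the share of the isoform difference due to length remains undetermined. Before using the curve as a calibration, rebuild the longest reporter with its near-AUG codons removed, preserving length and approximate composition, and see how much expression recovers. I am confident that the matching numbers do not settle the question, although upstream initiation remains only my leading suspicion.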